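Because a protein's functions rely on common parts, a change aimed at one can silently remove another.

Consider AMPK, an energy-sensing enzyme that phosphorylates itself when made in bacteria, thereby stabilising a drug-binding pocket. Replacing one cysteine also eliminates that phosphate, possibly because oxidation of the cysteine drives its addition. The mutant still works, but can appear unresponsive to drugs. Anyone counting only the intended change would blame it for too much.

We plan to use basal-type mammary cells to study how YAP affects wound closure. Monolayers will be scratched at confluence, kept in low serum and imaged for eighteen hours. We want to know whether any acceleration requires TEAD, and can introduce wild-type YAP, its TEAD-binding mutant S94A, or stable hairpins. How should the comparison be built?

A comparison of mutant with wild type would again count one change where there are at least two. Serine 94 corresponds to the cysteine, and association with serum response factor (SRF) to the overlooked phosphate. If closure uses SRF, a slow S94A monolayer would exaggerate TEAD's importance. That remains a suspicion for migration, but in these cells the mutant abolishes IL6 induction and mammosphere formation, which TEAD depletion actually increases.

The remedies differ. AMPK's phosphate can be restored before variants are compared, but there is no equally simple way to give S94A back its SRF association. Since it is not TEAD-specific, keep YAP wild type and deplete TEAD. Target all expressed paralogs, compare vector and YAP under control and TEAD shRNA, and confirm that CYR61 and ANKRD1 decline. Avoid CTGF as the check, because it responds to both factors. If TEAD is required, YAP's gain in closure over vector should disappear while the cells remain healthy.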